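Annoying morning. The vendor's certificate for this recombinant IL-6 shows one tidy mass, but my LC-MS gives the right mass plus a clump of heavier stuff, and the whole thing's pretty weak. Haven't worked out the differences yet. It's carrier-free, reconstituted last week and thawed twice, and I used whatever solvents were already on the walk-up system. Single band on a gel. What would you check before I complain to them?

I'd suspect the walk-up solvents first, because TFA would explain both the weak signal and the heavier clump. Check the bottles, then deconvolve and subtract the main mass from each extra peak.

1. Steps of 114 Da mean TFA, which can also come from the vendor's formulation. Flush and rerun with fresh 0.1% formic acid in water and acetonitrile.
2. Additions of 22 or 38 Da are sodium or potassium, and 98 Da suggests phosphate or sulfate. Desalt, or hold at 5% acetonitrile for a few minutes with the flow diverted.
3. Steps of 16 Da suggest methionine oxidation, especially if those forms elute slightly earlier. Compare a freshly reconstituted vial.
4. Differences of 162, 203 or 291 Da indicate glycans, which are plausible from mammalian or insect cells but not E. coli. Check the expression host and whether the certificate's sample was deglycosylated.

The quickest control is a standard protein such as myoglobin in the same solvents. If it has the same companions, the system is responsible.

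Carrier-free IL-6 also sticks to plastic, so you may be injecting less than you think. Keep single-use aliquots at 0.1 mg/mL or more in low-binding tubes, and inject about 0.5 µg.

A gel won't resolve small additions. If they persist with a fresh vial and clean solvents, send the vendor your spectrum and request their raw data for that lot.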